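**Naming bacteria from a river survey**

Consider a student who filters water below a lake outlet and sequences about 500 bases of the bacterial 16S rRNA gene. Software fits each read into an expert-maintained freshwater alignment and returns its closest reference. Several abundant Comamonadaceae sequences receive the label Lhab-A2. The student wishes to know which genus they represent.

The label cannot answer this, since Lhab-A2 appears to combine *Limnohabitans* with *Polaromonas* relatives. Close genera differ at so few positions that minor faults in a reference alignment can produce false groups, which bootstrapping will not reveal. Gather references from across the tribe and near-full-length sequences from cultures of every neighbouring genus. Remove their gaps and realign them together with the reads. Build trees before and after trimming everything to the sequenced region. Accept a genus only if both support it and any covered probe sites agree. Otherwise, give the family and label.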